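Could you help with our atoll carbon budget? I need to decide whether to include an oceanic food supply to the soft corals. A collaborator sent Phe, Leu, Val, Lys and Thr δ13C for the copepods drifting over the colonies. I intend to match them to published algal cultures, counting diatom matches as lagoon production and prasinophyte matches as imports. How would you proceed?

Most people would classify on the shared amino acids, but yours exclude isoleucine. Unlike lysine, it is needed to keep diatoms and prasinophytes apart, so your import term could reflect classification noise.

Ask your collaborator for isoleucine first. Meanwhile, because this is documented for only one library, cross-validate the culture classifier with and without it, recentring each sample on its panel mean. If those groups overlap and isoleucine is unavailable, pool them and leave imports unresolved. Even with it, matches indicate resemblance and cannot supply carbon fractions.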